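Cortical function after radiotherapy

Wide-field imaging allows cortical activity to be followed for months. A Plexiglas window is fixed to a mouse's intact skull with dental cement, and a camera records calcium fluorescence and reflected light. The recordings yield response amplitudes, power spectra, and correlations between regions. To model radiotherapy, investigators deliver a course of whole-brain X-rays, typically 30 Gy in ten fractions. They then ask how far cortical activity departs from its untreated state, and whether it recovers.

The most important decision is the order of the procedures: irradiate first and implant afterwards. Recording a pretreatment baseline puts the window in the beam, and X-rays can degrade the optical quality of the assembled Plexiglas and cement, however well bulk acrylic tolerates them. The baseline predates this damage and sham windows never suffer it, so neither controls for it.

The resulting error resembles brain injury. With transmission a and background B, measured ΔF/F is aΔF/(aF₀ + B). Dimming alone would cancel, but background and blur shrink amplitudes, and a poorer signal-to-noise ratio weakens correlations.

The experiment therefore runs as follows.

1. Randomize mice of the same age to irradiation or sham anesthesia. The unirradiated cohort replaces the individual baseline.
2. Give 3 Gy on each of ten weekdays before any window surgery, counting the last as day 0.
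3. Implant both cohorts at about days 7–14, as scalp condition and weight allow. This timing is practical but unvalidated.
4. Allow recovery, followed by a week of acclimation to head fixation.
5. Image both cohorts near days 28, 56, and 84, so that animals and windows age in parallel.
6. Check raw fluorescence, reflectance, and vessel sharpness at fixed settings in every session.
7. Correct for hemoglobin absorption and compare spectra and networks. A uniform loss across frequencies suggests optics, while a selective loss above the noise floor favors biology.

Where animals have already been irradiated with windows attached, reduced signal may be optical, neural, or both. Resolving it requires electrophysiology or a repeat with later implantation.

Evidence for the window damage is thin. Its size, mechanism, and dose threshold are unknown, and it may not apply to glass, lower doses, or beams that miss the implant. Anyone who needs individual baselines should first show that irradiated and sham windows remain optically equivalent in living mice throughout follow-up.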